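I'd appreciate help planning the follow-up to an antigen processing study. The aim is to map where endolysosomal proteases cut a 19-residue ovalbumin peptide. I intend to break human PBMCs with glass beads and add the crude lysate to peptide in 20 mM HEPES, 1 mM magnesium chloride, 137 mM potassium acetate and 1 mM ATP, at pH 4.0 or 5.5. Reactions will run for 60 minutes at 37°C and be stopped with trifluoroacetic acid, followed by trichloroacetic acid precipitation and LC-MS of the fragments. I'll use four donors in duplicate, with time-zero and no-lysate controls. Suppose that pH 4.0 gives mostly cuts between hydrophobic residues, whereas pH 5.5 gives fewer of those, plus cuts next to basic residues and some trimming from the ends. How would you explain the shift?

A crude lysate contains proteases from every compartment, and the assay pH selects which ones work. Cytosolic enzymes would need substantial activity in acid to distort your map. The proteasome and most cytosolic peptidases prefer neutral pH, however, and calpains also need calcium, which you aren't adding. Their contribution should be negligible at pH 4.0 and minor at 5.5, where cathepsins work well.

The shift is therefore best explained by a change in which endolysosomal proteases dominate. At pH 4.0, the aspartic proteases cathepsins D and E are near their optimum and cut between hydrophobic residues. At pH 5.5, they slow down and cysteine cathepsins such as B, L and S contribute more. These readily cut after arginine or lysine, especially with a hydrophobic residue just before it. The trimming fits cathepsins C and H at the N-terminus, and B and X at the C-terminus.

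For the follow-up, pepstatin A should suppress most pH 4.0 cuts, while E-64 should suppress the basic-site cuts and much of the trimming.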